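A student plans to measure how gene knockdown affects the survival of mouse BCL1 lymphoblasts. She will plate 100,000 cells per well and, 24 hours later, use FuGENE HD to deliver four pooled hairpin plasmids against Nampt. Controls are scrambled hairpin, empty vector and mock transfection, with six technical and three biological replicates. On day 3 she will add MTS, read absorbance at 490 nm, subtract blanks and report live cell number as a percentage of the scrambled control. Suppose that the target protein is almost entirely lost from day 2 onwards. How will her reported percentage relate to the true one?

At first sight, the reported percentage should match the true one. MTS absorbance normally rises in proportion to live cell number, blanks remove background, and the scrambled control accounts for the effects of transfection.

That proportionality requires each live cell to reduce MTS at the same rate in both groups. Reduction depends on NADH and NADPH, and Nampt is the rate-limiting enzyme of the salvage pathway that makes NAD from nicotinamide, the main precursor in standard culture media. NAD turns over within hours in proliferating cells, so a day or so with almost no Nampt should deplete it substantially. Cells can remain alive for a time after NAD falls, and these survivors will each make less formazan than control cells do.

The knockdown may also really slow growth or kill cells, but the absorbance combines that loss with the weaker signal per survivor. For illustration, if live cell number were 70% of control and each cell reduced half as much MTS, she would report 35%. None of her controls shares the NAD deficit, and replication will only make the biased value more precise.

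Her percentage will therefore be lower than the true one, exaggerating the loss of cells by an amount that MTS alone cannot reveal. She should count live cells directly, using trypan blue or flow cytometry with a viability dye and counting beads. An ATP assay would be a poor substitute, because NAD depletion also lowers ATP.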